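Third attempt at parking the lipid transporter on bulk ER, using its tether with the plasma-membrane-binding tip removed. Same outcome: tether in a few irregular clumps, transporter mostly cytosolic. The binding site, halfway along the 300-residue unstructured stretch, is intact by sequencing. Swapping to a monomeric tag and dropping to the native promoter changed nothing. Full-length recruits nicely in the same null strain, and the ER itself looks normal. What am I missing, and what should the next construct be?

The truncated tether is probably aggregating and burying the site. A long unstructured linker, like yeast Ist2's, can need anchoring at both ends, even at native expression. This doesn't always hold, so check whether a C-terminal prenylation anchor clears the clumps. That restores tethering, so for bulk ER I'd graft the binding site onto an unrelated ER protein.

Fuse the site, with 20 to 30 native residues on either side, to the cytosolic C terminus of Sec63, after a monomeric fluorophore and a flexible linker of about 30 residues. The design is untested, and sites too near the ER can recruit poorly, so pilot a few linker lengths. Express each in the null strain, alongside a binding-dead version. Score recruitment at the nuclear envelope, since cortical ER is hard to distinguish from plasma membrane.

The result should separate the possibilities:

- If it spreads evenly and recruits, the old scaffold was the problem.
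- If it clumps, the segment itself is probably sticky, so shorten the flanks.
- If it spreads but doesn't recruit, the site may need more sequence or phosphorylation, so extend the flanks gradually, as the whole unstructured stretch may clump again. Binding may also be too weak without the transporter touching plasma membrane lipids, in which case tandem sites may help.

Blot for intact fusion, and check that the transporter isn't in large excess, since a cytosolic pool can hide recruitment.

If you only need the transporter on the ER, bypass the site by putting a GFP nanobody on Sec63 and capturing GFP-tagged transporter. For acute control, use FKBP and FRB in a rapamycin-resistant strain.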